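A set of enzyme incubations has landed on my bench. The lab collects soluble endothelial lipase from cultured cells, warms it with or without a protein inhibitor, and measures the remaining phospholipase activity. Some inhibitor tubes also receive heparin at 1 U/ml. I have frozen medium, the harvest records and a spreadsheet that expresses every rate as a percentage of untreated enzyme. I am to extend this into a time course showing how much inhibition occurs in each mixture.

The denominator matters most here. Untreated enzyme is the wrong reference for anything containing heparin, because that dose can hasten the lipase's own inactivation at 37°C. For planning, I should allow for a half-life near 15 minutes instead of 25. By an hour, heparin alone could leave only a third as much activity as the untreated tube, and the spreadsheet would credit the inhibitor. Rescaling each curve to its starting value would preserve that error.

First I'll work out from the harvest records how much heparin comes along with the medium, and equalize it across tubes. Medium collected without heparin will tell me whether that trace affects stability.

Then I'll split one preparation four ways, adding buffer, inhibitor, heparin, or heparin followed by inhibitor. Everything stays cold until the clock starts. Incubation will be at 37°C, which is particularly important if the inhibitor is ANGPTL3. All four mixtures get sampled at 0, 5, 10, 20, 30 and 60 minutes and assayed at room temperature to slow further loss. Each activity is a linear slope with the blank subtracted.

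For decay, I'll regress ln(activity) on time, omitting near-background values, and divide ln(2) by the magnitude of the slope to get a half-life. A curved plot means interpolating the time to half activity instead.

For inhibition, I'll change the spreadsheet to 1 − (with inhibitor / without inhibitor), requiring the same time point and heparin concentration in both cells. If heparin fully blocks the inhibitor, as it can ANGPTL3, this will be near zero even while both samples fade quickly.

Finally, one control aliquot will get heparin only at readout. A sudden decrease suggests interference with the assay, while a gap that needs incubation indicates inactivation. The evidence covers only unpurified enzyme at one dose, so I need my own half-lives before relying on any of these estimates.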